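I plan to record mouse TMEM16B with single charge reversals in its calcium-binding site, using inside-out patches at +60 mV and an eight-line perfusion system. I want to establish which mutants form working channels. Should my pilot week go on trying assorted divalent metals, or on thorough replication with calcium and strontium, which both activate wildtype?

Your second option uses two chemically similar probes, so one defect could silence both and look like confirmation. Two DNA damage markers can similarly disappear while breaks persist, possibly through a fault in the pathway they share.

Calcium and strontium both favour oxygen ligands, which you are removing, so I suspect you would call some functional mutants dead.

Try the assortment, looking for the ion least affected by mutation. Wildtype potency won't identify it. In TMEM16A, cadmium is about 1,000-fold weaker than calcium, yet opens mutants resistant to 10 mM calcium or strontium, without introduced cysteines. That may not transfer to TMEM16B, and cadmium blocks some channels. Include it at 10 µM to 10 mM, chelator-free, on wildtype and mutants, and require reversible currents absent from untransfected patches.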